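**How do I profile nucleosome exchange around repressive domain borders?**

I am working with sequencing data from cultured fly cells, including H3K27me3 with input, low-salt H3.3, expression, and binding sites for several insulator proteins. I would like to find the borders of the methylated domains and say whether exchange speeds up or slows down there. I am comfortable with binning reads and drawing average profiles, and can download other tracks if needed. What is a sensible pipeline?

The usual approach is to average H3.3 over all borders and read a peak as rapid exchange, but that can give you the wrong sign. At dCTCF-bound borders, H3.3 peaks where metabolic labeling shows less turnover than in adjacent chromatin. Several other border classes also disagree, while at GAGA factor (GAF) sites the two signals climb together. Your most important addition is therefore a new-histone labeling track, such as CATCH-IT, from the same cell type. Get nucleosome density too.

1. Count input-normalized H3K27me3 in 200 bp bins. Calculate T = (L − R)/√min(L, R), with L and R the mean signals to the left and right, floored above zero.

2. Find candidates with 4 kb flanks, using a threshold derived from randomly resampled bins. In each candidate, take the bin with the largest |T(4 kb) × T(600 bp)|. This requires sharp transitions, so it is unreliable for mixtures such as whole embryos.

3. Flip the borders into a common orientation. Verify that expression and active marks are higher on the euchromatic side.

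4. Split them by the proteins bound within 1 kb, since pooling conceals opposing patterns. Keep non-border sites for each protein as well. Away from borders, dCTCF should show no mismatch.

5. Draw H3.3, labeling and density for every group. Find the H3.3 peak, usually 200–600 bp into euchromatin, and compare labeling there with its flanks. This comparison answers your question. Confirm that both signals rise at GAF sites.

6. Test whether any labeling dip remains once occupancy is accounted for. These spots are depleted of nucleosomes, which can reduce the signal depending on normalization.

If you cannot get labeling data, write "H3.3 is enriched" without appending "suggesting faster turnover." For dCTCF borders, mention that available labeling evidence points toward slower exchange. That evidence is limited to averages in one fly line, with no established effect size, and says nothing about what creates a border.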